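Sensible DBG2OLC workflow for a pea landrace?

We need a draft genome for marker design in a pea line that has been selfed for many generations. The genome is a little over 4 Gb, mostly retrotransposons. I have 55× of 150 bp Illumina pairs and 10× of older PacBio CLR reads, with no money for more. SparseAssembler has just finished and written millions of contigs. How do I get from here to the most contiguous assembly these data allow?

Best answer: Throw away most of those contigs before you start.

DBG2OLC decides that two long reads overlap when they match the same contigs. A retrotransposon family collapsed into one unusually deep contig therefore connects reads from unrelated loci. Shallow contigs are often errors, and tiny ones have too few informative k-mers. Leaving them all in can make the assembly both shorter and more broken.

1. Tabulate the length and depth of every unscaffolded contig.
2. Plot depth against length. The long contigs cluster in a band, which marks single-copy depth. It will lie below 55, because trimming removes data and assemblers often report k-mer depth, roughly C × (L − k + 1)/L for trimmed coverage C, read length L and assembly k-mer size k.
3. Keep contigs longer than about 300 bp that fall within the band. Try half to 1.5 times its centre, then adjust by eye. Losing most contigs, and even two fifths of their bases, is no reason to stop, since the long reads can still supply that sequence.
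4. Give DBG2OLC the survivors and long reads of at least 1 kb, starting with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Leave chimera removal on even at 10×.
5. Repeat with all contigs and identical settings. Evidence for the benefit is narrow, so this is how you learn what it does for pea.
6. Vary cutoffs and parameters, judging N50 and total length together. Set `LD 0` whenever the contigs change, to recompute the compressed reads.
7. Run consensus with the same contigs you assembled with, then polish with the Illumina reads.
8. Check BUSCO recovery and map the pairs back, looking for high proper pairing and single peaks in depth and insert size. Misjoins and duplication can flatter the size statistics.

Repeats will remain incomplete, so the draft may fall well short of 4 Gb.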